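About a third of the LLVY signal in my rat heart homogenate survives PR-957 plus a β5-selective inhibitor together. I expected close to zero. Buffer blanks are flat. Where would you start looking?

I'd start with proteases other than the proteasome, which readily cleave LLVY in crude heart homogenate. Preincubate aliquots for 30 minutes at 37 °C with vehicle, your inhibitor pair, or 5 to 10 µM epoxomicin, then compare initial slopes. Avoid MG132 here, since it also inhibits calpains and cathepsins.

1. If the signal survives epoxomicin, suspect calpain, mast cell chymase or cathepsins. On top of epoxomicin, try 5 mM EGTA for calpain, 20 µM E-64 for calpain and cysteine cathepsins, and soybean trypsin inhibitor for chymase. Use calcium-free buffer at pH 7.5 to 8 and clear the homogenate at about 15,000 g.
2. If epoxomicin removes it, your pair is probably falling short, as potency in concentrated rat homogenate may differ from published human values. Use fresh stocks, halve the protein, extend preincubation to an hour and titrate each inhibitor with the other present.
3. If it is epoxomicin-sensitive but plateaus in those titrations, β1 or β2 sites may be contributing some cleavage.

A reproducible resistant background is workable: subtract an epoxomicin well for every sample before calculating subunit shares. If it swamps your differences, enrich the proteasomes by ultracentrifugation or use a native gel with an LLVY overlay.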